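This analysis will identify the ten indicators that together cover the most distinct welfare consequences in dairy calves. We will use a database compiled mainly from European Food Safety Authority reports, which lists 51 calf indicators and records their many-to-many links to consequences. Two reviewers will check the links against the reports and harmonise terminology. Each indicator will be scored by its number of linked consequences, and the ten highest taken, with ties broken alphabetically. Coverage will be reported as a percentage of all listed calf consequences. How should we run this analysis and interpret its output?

Your final number starts as a link in a report, so it helps to follow one through. It first enters the database, where anything the reports omitted is left behind. Your reviewers then check it and harmonise its wording, which stops one consequence being counted under two names. Missing links could shift individual choices, but that mainly limits your conclusion to the documented evidence.

Next, the link becomes one point in an indicator's score, and the identity of the consequence is lost. That matters because your goal counts each consequence once, while the ranking rewards it every time it appears. For illustration, two indicators linked to the same six consequences both outrank one linked to three others. Together they cover six, whereas either one plus the narrower indicator covers nine.

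At the cut to ten, those narrow indicators are discarded, even if they are the only route to a consequence, and alphabetical ties ignore what each adds. The overlap need only be large enough for one swap to improve coverage. That is likely here, since broad signs such as poor body condition and altered activity tend to reflect many of the same problems. Finally, removing duplicates gives an honest percentage for your chosen ten, but cannot recover what was discarded.

I would therefore replace the ranking, which will probably understate the achievable coverage, with a maximum coverage integer program. Give each indicator and consequence a binary variable, allow a consequence to count only if at least one linked indicator is selected, limit selections to ten, and maximise the consequences counted. With 51 indicators, a standard solver should prove the optimum quickly. Report distinct consequences covered over all those listed, along with uncovered consequences, equally good alternative sets and whether fewer than ten suffice. Interpret the percentage as documented breadth, which does not establish diagnostic accuracy or welfare importance.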